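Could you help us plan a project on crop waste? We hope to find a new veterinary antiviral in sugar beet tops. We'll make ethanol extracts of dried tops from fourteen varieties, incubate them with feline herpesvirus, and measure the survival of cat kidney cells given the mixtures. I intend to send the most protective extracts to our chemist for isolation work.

Before sending any, test pure pheophorbide A. Traces of this chlorophyll product can explain a leaf extract's entire protection in SARS-CoV-2 pretreatment assays, although findings are mixed across labs and your virus needs its own check.

Measure it by HPLC at 650 nm, then assay matching concentrations under your extracts' lighting, adding a strictly shielded plate. If it is inactive with ordinary handling, keep your ranking. Otherwise, try reading each extract's expected protection from the pigment's curve at dose × pigment mass fraction, staying below saturation. Send your chemist the strong protectors that repeatedly exceed expectation.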